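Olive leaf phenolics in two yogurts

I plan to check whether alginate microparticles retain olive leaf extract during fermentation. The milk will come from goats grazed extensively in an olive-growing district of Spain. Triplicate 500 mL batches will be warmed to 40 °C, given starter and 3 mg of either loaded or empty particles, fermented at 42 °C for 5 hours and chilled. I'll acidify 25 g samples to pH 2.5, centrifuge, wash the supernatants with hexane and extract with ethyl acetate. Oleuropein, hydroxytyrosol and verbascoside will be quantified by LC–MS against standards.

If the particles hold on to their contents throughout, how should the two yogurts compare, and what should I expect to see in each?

Goats grazing among olives may eat leaves and prunings, passing phenolics into their milk. That background could matter here, because 3 mg of particles at roughly 1–10% phenolics supplies only about 60–600 µg/L even if everything escapes. Alginate stays gelled at pH 2.5, so retained extract should be discarded with the pellet.

With complete retention, the two yogurts should therefore match, but neither need be blank. Both may contain hydroxytyrosol and perhaps traces of oleuropein and verbascoside, depending on the goats' diet. Make all batches from one pooled milk lot, and count only an excess over the empty-particle yogurt as leakage.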